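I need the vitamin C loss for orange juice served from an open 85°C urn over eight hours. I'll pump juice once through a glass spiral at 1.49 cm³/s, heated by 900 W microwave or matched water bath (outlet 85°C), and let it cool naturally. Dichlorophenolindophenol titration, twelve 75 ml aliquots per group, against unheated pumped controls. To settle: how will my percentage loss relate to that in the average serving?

The spiral has no holding stage. At 1.49 cm³/s, a coil of, say, 50–100 ml gives roughly half a minute to a minute of heating, and the juice reaches 85°C only near the outlet. Natural cooling adds some exposure, but a 75 ml aliquot falls well below 85°C within minutes, and oxidation slows as it cools.

Does that gap matter? If the urn is filled once and drawn steadily, the average serving spends about four hours at 85°C, with the open surface replenishing oxygen throughout. That is roughly tens of times my effective exposure, or more. My percentage loss will therefore substantially underestimate the loss in the average serving. Both heating methods may lose only a few percent, close to titration scatter, and twelve replicates cannot supply the missing hours.

Instead, I'll hold juice in the actual urn, draw it down at a realistic rate, and sample at the start and hourly, chilling into metaphosphoric acid before titration. I'll correct for evaporation and average the losses against unheated juice, weighted by volume served.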